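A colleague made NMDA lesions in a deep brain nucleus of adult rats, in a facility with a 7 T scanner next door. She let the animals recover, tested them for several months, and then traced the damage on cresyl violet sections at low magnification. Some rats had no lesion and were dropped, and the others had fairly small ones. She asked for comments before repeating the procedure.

Those small volumes are probably underestimates. Cresyl violet also stains glia, so low-power outlines capture about half the damage, and less after months. Trace the neuron-free zone on NeuN sections, multiplying summed area by section spacing.

Next time, catch failures with a T2 scan one hour after infusion. Successful lesions are already conspicuously bright, while failures and vehicle infusions show little. Use this only for screening, because it exaggerates volume roughly fivefold. Results vary between laboratories, so check your cutoff against histology before excluding animals.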